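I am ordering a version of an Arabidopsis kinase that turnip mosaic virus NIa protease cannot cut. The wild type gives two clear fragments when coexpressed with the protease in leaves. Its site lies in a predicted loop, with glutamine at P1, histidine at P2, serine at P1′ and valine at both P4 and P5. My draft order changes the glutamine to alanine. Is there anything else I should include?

Add a construct with alanine at both P2 and P1. The P5 valine makes your single mutant a doubtful choice.

This protease cares a great deal about having valine at P4 and something small at P1′, while it occasionally puts up with odd residues at P1 and P2. Your edit places a small residue exactly where the P5 valine needs one. The enzyme could therefore bind one position earlier and cut between the histidine and your new alanine.

You can check this on paper. Copy out the mutant from roughly P8 to P3′ and try the cut at offsets of one and two residues in each direction. Treat an offset as suspect if it puts valine at P4 and alanine, serine, glycine or threonine at P1′, even with no glutamine. Be more wary if it also gives a favored P6, such as asparagine, or a basic P2. Yours fits one residue upstream, where old P5 is P4, old P2 is P1 and old P1 is P1′. After replacing the histidine too, repeat the exercise, since the extra alanine could pair with a valine at old P6.

Order all three versions with different tags on the two ends, as one fragment may hardly accumulate. Coexpress each with active protease and with an inactive version. Expect products from the single mutant, perhaps alongside more intact kinase than the wild type leaves. Only the absence of fragments counts as resistance. You can express the predicted pieces separately as markers, but matching bands cannot distinguish cuts one residue apart. That takes mass spectrometry or terminal sequencing.

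Do run those controls, because the evidence is limited and the upstream cut is an inference. Changing P2 alone or putting proline at P1′ are untested alternatives, and I would not assume the double mutant also resists plum pox protease.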